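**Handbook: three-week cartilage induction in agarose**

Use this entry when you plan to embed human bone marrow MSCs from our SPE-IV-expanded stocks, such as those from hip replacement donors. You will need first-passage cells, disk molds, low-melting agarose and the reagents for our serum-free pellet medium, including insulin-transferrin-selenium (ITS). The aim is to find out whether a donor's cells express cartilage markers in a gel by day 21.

These MSCs die in agarose when fed the unmodified ITS medium that differentiates them as pellets.

1. **Include 5% SPE-IV in the induction medium.** This gives good viability at day 10 without preventing differentiation.
2. **Complete the medium before casting,** so the supplement is present from the outset. Use high-glucose DMEM with 1% ITS, 100 nM dexamethasone, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3, 50 ng/mL BMP-2 and 1% penicillin/streptomycin.
3. **Mold 100 µL disks** containing 9 million cells/mL in 2% agarose, the format in which this recipe works.
4. **Refresh daily for three days, then every two to four days** to replenish nutrients and factors.
5. **Check the MSCs themselves by live/dead staining on day 10.** Chondrocytes apparently survive without the supplement, making them a poor stand-in.
6. **Assess survival in undigested disks.** Roughly half the cells released on day 21 are dead, possibly from release and possibly from late death in culture.

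Write "5% SPE-IV" on every bottle, and use only those bottles until harvest.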